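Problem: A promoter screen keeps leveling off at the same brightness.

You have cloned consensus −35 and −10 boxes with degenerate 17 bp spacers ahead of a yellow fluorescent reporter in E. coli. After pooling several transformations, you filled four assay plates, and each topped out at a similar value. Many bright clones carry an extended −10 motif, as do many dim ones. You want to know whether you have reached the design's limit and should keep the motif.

Possible cause: The strongest variants may never have formed colonies. Such losses can remove most of a library while leaving a believable distribution. A motif shared by bright and dim clones may have kept both alive by reducing transcription.

Check: Repeat the assembly alongside a short-spacer library and a library with the degenerate region but no boxes. Use equal DNA, the same competent cells and replicate assemblies. Divide your colony count by each control count, and suspect selection if the shortfall exceeds replicate scatter. Sequence several dozen clones per library. Compare the motif's frequency with the boxless control, which reveals synthesis bias, and with chance, which is 1 in 16 for two fixed bases.

Action: If you find selection, call your top clone the strongest recoverable in this construct. Test the motif by fixing it in an otherwise random library before adopting it. Do not count on a weaker ribosome binding site, because transcription or the RNA may be responsible. Repression until measurement is worth trying but unproven, so trust it only if yield and composition approach the controls.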